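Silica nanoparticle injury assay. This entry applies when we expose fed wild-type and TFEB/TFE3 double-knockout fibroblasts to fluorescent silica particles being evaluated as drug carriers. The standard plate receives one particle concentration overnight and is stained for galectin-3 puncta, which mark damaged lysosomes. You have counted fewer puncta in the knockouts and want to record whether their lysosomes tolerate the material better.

Puncta arise after particles reach lysosomes, so low counts may reflect poor delivery. These knockouts can collect less dextran and no measurable liposomal cholesterol, even when fed.

1. Check uptake first with a short dextran pulse, because findings vary between labs.
2. Measure internal particle fluorescence across doses at early times, because dextran is only a proxy. Wash, normalize to protein and subtract vehicle.
3. Compare puncta at concentrations giving each line equal internal loads, so their lysosomes face comparable burdens.
4. Record tolerance as unresolved if loads never overlap, since delivery remains an explanation.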